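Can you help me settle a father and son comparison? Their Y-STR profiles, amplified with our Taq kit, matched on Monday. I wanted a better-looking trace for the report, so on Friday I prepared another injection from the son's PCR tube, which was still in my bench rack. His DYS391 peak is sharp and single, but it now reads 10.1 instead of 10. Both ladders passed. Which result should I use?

Use Monday's result. Residual Taq has most likely added a second untemplated base to the already A-tailed fragment. With a susceptible kit, four warm days can convert the whole peak, so sharpness proves nothing, and further denaturation cannot restore it.

For a new trace, reamplify and inject promptly, checking that the allele returns to 10. Avoid boosting polymerase or final extension, which can worsen the shift. Secure leftovers right after cycling with about 3 mM EDTA, three volumes of formamide, or storage at −20°C. The reaction can continue at 4°C.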